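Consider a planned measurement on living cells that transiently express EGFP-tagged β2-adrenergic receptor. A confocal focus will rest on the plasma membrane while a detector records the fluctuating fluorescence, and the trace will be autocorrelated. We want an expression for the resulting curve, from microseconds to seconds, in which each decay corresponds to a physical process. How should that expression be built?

Start with the geometry. The observation volume is approximately Gaussian, with lateral radius w and axial radius s·w, both obtained by calibration. It extends far beyond the thickness of a membrane. Each axis along which a molecule diffuses contributes an inverse square root to the correlation.

Surface receptors move along two axes, which gives

A(τ) = 1/(1 + τ/τslow),

where τslow = w²/(4D) is around 100 ms for lateral diffusion coefficient D.

The volume also reaches into the cell, where fluorescent material moves along three axes, which gives

B(τ) = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))].

This is the origin of the decay near 1 ms, which occurs even without detectable free EGFP. The carrier may well be receptor on internal membranes, although something soluble has not been excluded.

Independent populations add, so we weight B by an amplitude fraction f and A by 1 − f. Dark-state switching is much faster than either motion, so it multiplies their sum:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)·A(τ) + f·B(τ)] + G∞.

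Here T is the dark fraction, τT is roughly 5 µs, N is the apparent particle number, and G∞ is the offset.

Three tests follow. First, B has a longer tail than an exponential. Substituting a blinking term therefore leaves strong structure in the weighted residuals, despite an almost equal adjusted R², whereas B flattens them.

Second, transit times depend on the size of the volume, while blinking is internal to the molecule. On a few cells, widen the pinhole from 50 to 100 µm at fixed power, and τfast should increase. Blinking is indicated only if τslow increases alone.

Third, moving the focus toward the cytoplasm changes the weights without changing the motion. Thus f should rise, roughly from 0.2 to 0.4, at constant diffusion coefficients.

Fit the full expression and, when these tests hold, assign B to fast intracellular diffusion.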